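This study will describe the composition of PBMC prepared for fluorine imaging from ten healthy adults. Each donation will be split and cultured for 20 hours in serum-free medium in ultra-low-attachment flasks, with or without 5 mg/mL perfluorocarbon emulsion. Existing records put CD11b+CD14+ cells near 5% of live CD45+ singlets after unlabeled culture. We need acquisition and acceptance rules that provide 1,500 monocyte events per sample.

Because labeling can lower measured monocyte frequency roughly tenfold, a conventional threefold margin would be inadequate. We will budget live events as target / (unlabeled fraction × 0.05), giving 600,000 per labeled sample, and stop at 1,500 monocytes. Staining inputs will equal this budget divided by viability and by staining and gating recovery. The factor has limited support, so we will replace it with a value just below the lowest labeled-to-unlabeled ratio in a paired, multidonor pilot. Absolute monocyte recovery will be assessed separately, since acceptable viability does not establish it.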